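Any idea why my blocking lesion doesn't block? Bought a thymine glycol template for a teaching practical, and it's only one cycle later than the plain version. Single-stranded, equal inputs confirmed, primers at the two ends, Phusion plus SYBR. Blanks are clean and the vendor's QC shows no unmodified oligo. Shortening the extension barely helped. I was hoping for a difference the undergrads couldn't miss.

Most likely it does block, but incompletely, and PCR hides that. The polymerase gets another attempt every cycle, and each bypass makes a lesion-free copy that amplifies normally. Bypass of roughly a third to a half of templates per cycle would cost only about one cycle. Shortening the extension does little because a short oligo is also copied during annealing and ramping.

I'd switch to ordinary Taq and redesign the primer that binds your oligo so it covers the lesion and ends one nucleotide past it, with its penultimate base an A opposite the thymine glycol. That end extends poorly, probably because it behaves like a mismatch, and can give roughly five cycles of separation. Make both changes, since a proofreader like Phusion can trim the primer and erase most of the gap.

The best position may vary with sequence, so pilot primers ending from one base before to two past the lesion. Run both oligos at about 1.5 mM magnesium, comparing 50 and 200 µM of each dNTP, since lower levels discourage bypass. Include tenfold dilutions to confirm spacing of about 3.3 cycles, aiming for a plain-template Cq near 20.

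If the gap is still small, I'd order the same oligo with two or three consecutive tetrahydrofuran abasic sites midway between your original primers. Expect several cycles, but pilot it before class.

Alternatively, keep your present template and end primers, anneal a complementary strand and cut with Endonuclease III. That complement must be short, spanning the lesion but neither primer site, and blocked at its 3′ end so it can't rebuild the template. Treat the plain oligo identically.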